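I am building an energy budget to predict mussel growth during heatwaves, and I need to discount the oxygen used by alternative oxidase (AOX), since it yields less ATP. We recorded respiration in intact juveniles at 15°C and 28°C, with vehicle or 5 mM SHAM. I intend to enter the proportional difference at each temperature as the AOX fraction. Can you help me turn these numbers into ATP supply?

Those fractions could build a false heat-induced switch to AOX into your model. SHAM alone, like cyanide, can stimulate unstressed animals' respiration, while stress can erase or invert that response. Published experience is uneven, so inspect your signed changes at both temperatures.

At each temperature, run vehicle, SHAM, KCN and both for equal durations. Estimate apparent AOX capacity as rate(KCN) − rate(KCN + SHAM). Capacity can exceed total untreated respiration, so do not convert it into ATP. Model a range of AOX fractions until oxygen isotope discrimination supplies the actual flux.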